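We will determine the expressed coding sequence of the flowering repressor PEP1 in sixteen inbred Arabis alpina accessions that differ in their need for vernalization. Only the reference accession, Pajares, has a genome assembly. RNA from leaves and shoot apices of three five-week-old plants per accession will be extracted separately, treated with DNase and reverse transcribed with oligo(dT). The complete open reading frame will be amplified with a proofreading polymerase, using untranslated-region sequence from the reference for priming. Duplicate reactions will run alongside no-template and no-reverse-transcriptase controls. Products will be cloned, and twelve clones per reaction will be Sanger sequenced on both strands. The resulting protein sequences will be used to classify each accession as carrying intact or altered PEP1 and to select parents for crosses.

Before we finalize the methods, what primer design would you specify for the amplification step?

The classification depends on whether the primers recover every transcript that could supply functional PEP1. Several other sources of error are already covered. DNase and the controls address genomic DNA and contamination, while proofreading, duplicate reactions and sequencing both strands should distinguish real variants from copying errors. Five-week-old plants should express the gene adequately, assuming they have not been chilled.

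Twelve clones per reaction is a reasonable depth for inbred material. Sequencing more would reveal rarer splice forms, but the gain stops at whatever the primers can amplify. Extra cycles would likewise not recover a transcript lacking the primer site, and near the plateau they encourage chimeras between similar templates. Agreement among all the clones could therefore be convincing and still incomplete.

That matters here because, as I understand the locus, Pajares PEP1 carries a tandem duplication that includes the first exon. The two copies provide alternative transcription starts and can each be spliced to the shared downstream exons. I am fairly confident of this arrangement, which can be read directly from the assembly. Since the first exon encodes the MADS DNA-binding domain, the alternatives affect an essential part of the protein. A forward primer specific to one copy could return only a defective transcript from an accession that also makes an intact one. That accession would be wrongly classified and perhaps chosen as a parent. A primer matching both copies would be better, but the more abundant transcript could still dominate the clones.

The other fifteen accessions may also differ in copy structure or at the priming sites. Moving the primers into conserved coding sequence would make amplification more dependable, but would conceal the ends of the reading frame and risk amplifying related MADS-box genes.

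I would specify two forward primers, one specific to the 5′ untranslated region of each first exon, used in separate reactions with a common reverse primer in the 3′ untranslated region just beyond the stop codon. Where either product is missing, use 5′ RACE from a shared exon before interpreting its absence. An accession should be classified as lacking intact PEP1 only when none of its expressed forms encodes an intact protein.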